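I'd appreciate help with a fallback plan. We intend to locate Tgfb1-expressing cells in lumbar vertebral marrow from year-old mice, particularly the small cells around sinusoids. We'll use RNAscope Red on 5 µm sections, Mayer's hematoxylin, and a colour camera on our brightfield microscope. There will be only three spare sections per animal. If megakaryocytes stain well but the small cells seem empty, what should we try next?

Notice that the cells you care about would give you the least clear space in which to see anything. A speck of colour needs contrast with its surroundings, and where dark structures crowd together, failing to see it says little about whether it is there. Large accumulations stay visible, which makes the blank areas look deceptively trustworthy.

In your sections, the hematoxylin-filled nuclei of small cells will obscure their red dots, while megakaryocytes display theirs across a broad cytoplasm. You might dismiss real expression around the sinusoids, or use up your spare sections repeating a stain that had worked.

Keep the spares, and take the stained slides to a fluorescence microscope. The red reaction product shows through a TRITC/Cy3 filter, and those small cells should not be called negative until you have looked that way. Pair each fluorescence image with a brightfield view, and expose for the weak dots, taking a second, shorter exposure for the megakaryocytes. Bone and the red cells inside sinusoids autofluoresce, so distrust anything diffuse or also present in the green channel. Then count the discrete dots in each small cell against a threshold from a matched negative-probe section, photographed with exactly the same settings.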